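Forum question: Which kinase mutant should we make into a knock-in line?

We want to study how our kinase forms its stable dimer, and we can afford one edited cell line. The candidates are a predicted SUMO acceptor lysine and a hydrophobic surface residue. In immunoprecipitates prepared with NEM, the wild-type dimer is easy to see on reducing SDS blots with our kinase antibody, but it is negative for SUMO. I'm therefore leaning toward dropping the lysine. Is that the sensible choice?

Best answer: Postpone the choice until you have probed monomers released from that dimer. A dimer that survives SDS may conceal SUMO even though your kinase antibody binds, so you could be discarding the relevant site. Incubate the immunoprecipitate in reducing 2× SDS loading buffer, exploring 5–60 minutes at 95°C, until nearly all dimer reappears as monomer. Blot for kinase and SUMO beside your routine preparation. If a shared band emerges roughly 15–20 kDa above the monomer, keep the lysine in contention. A negative counts only with successful dissociation and a working positive control.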